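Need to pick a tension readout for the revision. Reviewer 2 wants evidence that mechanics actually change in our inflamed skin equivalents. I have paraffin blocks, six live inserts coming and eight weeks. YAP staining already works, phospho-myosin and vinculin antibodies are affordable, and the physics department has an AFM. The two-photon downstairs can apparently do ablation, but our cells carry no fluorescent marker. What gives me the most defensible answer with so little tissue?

I'd use laser ablation, backed by phospho-myosin staining of your blocks. Recoil after a cut is the closest you can get to measuring tension, and you don't need a genetic marker because a live membrane dye such as CellMask can outline the cells. The risk is getting dye and light into stratified tissue, so settle that in the first two weeks.

Practise on ordinary keratinocyte sheets, then give one insert to a pilot and keep it for further optimization. Start with dye at about 1:1,000 for 30 to 60 minutes from below, and image from whichever side gives clear junctions. Use the other five as three inflamed and two controls, or go three against three if you can find spare tissue for the pilot. Keep the tissue on its support at 37°C, since cutting it free releases tension.

Cut 10 to 15 well-separated junctions per insert, in the same layer and at fixed power, recording at least two frames per second. Measure initial recoil velocity blind. Then add 50 µM Y-27632 for an hour and cut fresh junctions to show that recoil depends on contractility. The insert is your replicate, so plot each separately and order a second batch now if possible. Recoil also depends on viscosity, so describe it as relative tension.

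Meanwhile, stain blocks from independent experiments for phospho-myosin and YAP, which supplies the replication your live work lacks. Neither proves a mechanical change alone, and I'd skip vinculin because junctional staining is often difficult in paraffin. Don't present nuclear YAP as evidence of higher tension. With psoriasis-like cytokines it can rise while phospho-myosin falls in stratified epidermis, possibly because junctions weaken, even though both rise in monolayers. Staining cannot tell you whether tension falls too, so test recoil for a change in either direction.

If the pilot gives no clean recoil, switch to AFM on unfixed cryosections in buffer, probing the living layers with a spherical tip. Indenting from above mostly measures stratum corneum. That would support a claim about stiffness rather than tension, but it still addresses whether mechanics change.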